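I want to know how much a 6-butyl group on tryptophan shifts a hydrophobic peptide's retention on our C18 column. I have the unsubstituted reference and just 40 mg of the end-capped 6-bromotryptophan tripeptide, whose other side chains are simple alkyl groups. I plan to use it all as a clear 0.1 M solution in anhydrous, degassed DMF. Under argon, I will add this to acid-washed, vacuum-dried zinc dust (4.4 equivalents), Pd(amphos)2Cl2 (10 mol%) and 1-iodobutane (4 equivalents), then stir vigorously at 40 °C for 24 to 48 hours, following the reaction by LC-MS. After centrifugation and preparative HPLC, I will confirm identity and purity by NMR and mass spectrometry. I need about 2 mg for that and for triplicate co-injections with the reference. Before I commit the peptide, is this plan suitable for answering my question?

Your margin on yield is generous. The product will weigh nearly the same per mole as the bromide, so 2 mg from 40 mg requires only about 5% after purification. The chemistry is also a reasonable match, since zinc inserts into a primary alkyl iodide and the resulting reagent couples with aryl bromides under palladium catalysis. Acid washing and vigorous stirring address the usual difficulty of a sluggish zinc surface.

Your peptide does have amide and indole NH groups, which would destroy a Grignard reagent. Alkylzinc iodides are much less basic and generally tolerate them, and four equivalents of iodide allow for some loss. The capped ends and alkyl side chains leave no free amine, acid or thiol to tie up the metals. DMF coordinates zinc, but here that helps the reagent form and react, and your clear solution settles the question of solubility. Without added strong base, at 40 °C, I would expect little N-butylation or epimerisation.

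The side reaction most relevant to your measurement begins with beta-hydride elimination from the butyl group on palladium. It can replace bromine with hydrogen, giving your reference peptide, or lead to a little of the branched butyl isomer. The first costs yield but differs by 56 mass units and should separate easily. The second has the correct mass and could give a slightly wrong retention shift. However, this bulky catalyst generally favours the linear product from a primary reagent, and your NMR can distinguish a benzylic methylene from a branched methine. It will also show whether the indole NH survives.

Residual zinc, palladium and phosphine should largely be removed by centrifugation and preparative HPLC. Co-injection then exposes both peptides to the same gradient and column conditions, so drift between runs will hardly affect their separation.

I cannot predict the yield closely, but I think it very likely to exceed what you need, and your analyses would catch the products that could mislead you. The plan suits your question, and I would run it as written.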